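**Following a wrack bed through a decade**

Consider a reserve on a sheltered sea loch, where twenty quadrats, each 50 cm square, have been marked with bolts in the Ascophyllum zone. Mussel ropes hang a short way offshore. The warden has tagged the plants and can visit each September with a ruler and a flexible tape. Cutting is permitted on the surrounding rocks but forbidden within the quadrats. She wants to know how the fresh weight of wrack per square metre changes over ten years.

Choose the measurement for the worst mussel year. Length times maximum circumference squared gives the best fit on clean, harvested plants. After a settlement, however, mussels bind the canopy with byssus threads. Measuring around them exaggerates mass, by 21% for a 10% increase in girth, so their arrival and disappearance mimic growth and decline. Prising the shoots apart breaks the tagged plants. The warden should therefore measure girth near the base from the outset.

1. Define an individual as every shoot arising from one holdfast. Its length, L, runs from the holdfast to the furthest tip.
2. On plants longer than 10 cm, pass the tape around all shoots 2–3 cm above the holdfast to obtain c. Leave tangles alone and record any fouling.
3. Take only length for plants of 2–10 cm. Count anything smaller, as it weighs almost nothing.
4. Repeat these measurements on about 200 plants of all sizes outside the quadrats. Then cut, clean and weigh them to obtain mass, B.
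5. Fit ln(B) = a + b ln(L × c), and compare it with models using L × c² and length alone. Fit the small plants separately against ln(L). If several sites are sampled, test for different slopes before pooling.
6. Convert predictions back to mass with a bias correction, such as multiplying by exp(s²/2), where s² is the residual variance. Sum each quadrat and divide by 0.25 m².

Hold tape height and tension constant, since an exponent near two roughly doubles any small percentage error in girth. Expect around twice the log-scale scatter of the conventional predictor, and place more trust in quadrat totals than in small changes to single plants.

The case for avoiding the canopy rests on limited field experience, and neither inflation nor breakage has been quantified. Check the basal method locally by measuring some plants twice and comparing estimates with harvested quadrats nearby. Where shoots always separate freely, maximum circumference is still preferable.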